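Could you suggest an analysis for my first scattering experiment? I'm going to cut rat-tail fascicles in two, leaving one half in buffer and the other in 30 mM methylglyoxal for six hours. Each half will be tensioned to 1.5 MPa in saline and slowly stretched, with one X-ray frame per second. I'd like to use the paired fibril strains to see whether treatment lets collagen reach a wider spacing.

Each fibril strain comes from two readings, the current period D and the first-frame period D₀, combined as (D − D₀)/D₀. Your treatment reduces D₀ by around 1 nm, and pairing won't cancel that. Treated halves will therefore show more strain even at the same spacing as their partners.

Compare D₀ within pairs before converting anything. If the difference is appreciable beside the 2–3 nm that controls gain before yield, report absolute D at yield along with strain and stress. Base any claim of wider spacing on that absolute value.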